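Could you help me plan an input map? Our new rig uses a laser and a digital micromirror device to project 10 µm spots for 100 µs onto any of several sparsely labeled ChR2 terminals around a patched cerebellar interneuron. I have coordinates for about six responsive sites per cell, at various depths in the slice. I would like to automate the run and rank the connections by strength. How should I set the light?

Most people would first have the software dim each spot until half the trials fail. That rule comes from electrodes, which send a complete spike into a resting terminal. Weak light on the terminal itself can instead evoke delayed, scattered events as small as miniatures, roughly 40% of the real connection strength. A shared setting is also unsafe, because the energy that sites need can differ twentyfold.

Program this routine for every target.

1. Step from ineffective light upward, with 80–100 repeats per level. Log energy as power at that spot multiplied by duration.
2. Detect events for at least 10 ms after each flash. Produce separate graphs of failure fraction, success amplitude, latency and latency SD.
3. Fit the mean response with a sigmoid. Divide energies by its midpoint to compare targets.
4. Store the lowest energy at which both success amplitude and failure fraction have stopped changing and timing is precise. Latencies of 1–2 ms and jitter of 0.1–0.2 ms are rough guides, and occasional failures are acceptable.
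5. Build your ranking only from these plateau amplitudes. This matters most. Early growth need not mean another fiber, but flag any second jump beyond the plateau.
6. At the stored energy, shift the projected spot in 2 µm increments and require the response to disappear within about 10 µm. The small spot is what isolates your input. Surplus light widens the activated area while the center saturates.

At the end, verify that TTX blocks the responses, although this cannot establish that release is normal. Compare their sizes with miniature and electrically evoked currents too.

Evidence for undersized threshold events is narrow, and other groups' findings vary. Inspect the first few curves by hand before trusting the automation, and repeat them if you change the opsin, lengthen the pulse or add potassium channel blockers.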